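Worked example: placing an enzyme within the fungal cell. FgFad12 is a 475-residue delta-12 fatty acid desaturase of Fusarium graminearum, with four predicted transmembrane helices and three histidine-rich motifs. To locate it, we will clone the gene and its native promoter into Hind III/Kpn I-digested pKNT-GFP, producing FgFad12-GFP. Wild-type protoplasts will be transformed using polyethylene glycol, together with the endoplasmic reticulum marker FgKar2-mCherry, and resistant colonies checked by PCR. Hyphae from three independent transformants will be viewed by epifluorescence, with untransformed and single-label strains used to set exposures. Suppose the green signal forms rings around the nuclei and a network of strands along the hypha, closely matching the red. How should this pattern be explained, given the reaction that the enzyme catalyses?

A newly made FgFad12 molecule exposes hydrophobic helices that direct its insertion into the endoplasmic reticulum membrane. In hyphae, that membrane forms the nuclear envelope and a connected network of tubules, which would appear as rings and strands. The question is whether the enzyme normally stays there or has been held there by the experiment.

A tagged or overproduced membrane protein can misfold and be retained in the reticulum. Here the native promoter limits overproduction, and agreement among three transformants would argue against an integration or copy-number effect. Retention caused by the tag is not strictly excluded, but it would matter only if the untagged enzyme belonged elsewhere, which its chemistry gives no reason to expect. Bleed-through could also mimic overlap, but the single-label strains would reveal it.

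The cell's history is unlikely to mislead either. Protoplasting and polyethylene glycol are stressful, but the imaged hyphae have grown for days since then. Minutes under a coverslip may reduce oxygen and slow desaturation, yet this would neither extinguish mature fluorescent protein nor move an integral membrane enzyme into another organelle.

The pattern is best explained by FgFad12 residing in the endoplasmic reticulum, including the nuclear envelope, where its substrate and redox partners meet. The enzyme introduces a second double bond at carbon 12 of oleate, converting 18:1 to linoleate, 18:2, mainly on acyl chains of membrane phospholipids such as phosphatidylcholine. Its helices anchor it in the bilayer, while the three histidine motifs coordinate a di-iron centre on the cytosolic side. The reaction uses oxygen and electrons passed from NADH through cytochrome b5 reductase and cytochrome b5, both present in that membrane. The match with luminal Kar2 thus places the enzyme in the compartment where it is expected to work, although the images alone do not demonstrate activity.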